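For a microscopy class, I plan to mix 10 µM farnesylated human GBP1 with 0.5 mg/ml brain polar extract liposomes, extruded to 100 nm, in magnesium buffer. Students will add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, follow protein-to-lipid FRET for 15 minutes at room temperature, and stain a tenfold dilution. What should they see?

A protein that can tuck its anchor into its own polymers may bypass a membrane, but that takes a lipid mixture on which self-assembly wins. For GBP1, Folch fraction I can be such a mixture, leaving free discs and stacks even with added phosphatidylserine or PI(4,5)P2. For unknown reasons, 25% cholesterol restores binding.

You are using polar extract, however, which supports stable coats under just these conditions. Expect FRET to rise, and the vesicles to acquire a fringe roughly 28 nm thick, allowing for some distortion in stain. Lipid preferences vary between labs' reports, but your exercise already contains the check. Run it as written, and have the students confirm that their traces and images agree.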